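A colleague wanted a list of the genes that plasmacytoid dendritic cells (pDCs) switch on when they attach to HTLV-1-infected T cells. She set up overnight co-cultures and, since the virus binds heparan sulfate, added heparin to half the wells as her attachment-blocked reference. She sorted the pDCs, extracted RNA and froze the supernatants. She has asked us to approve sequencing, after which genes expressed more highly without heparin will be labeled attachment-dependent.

Hold the sequencing, because her comparison could run backward. With intact infected cells, expect heparin to increase pDC contacts and interferon. The surface matrix probably shields virions from competition while heparin's chains bridge it to pDCs. Evidence is limited, so she should assay her saved supernatants for interferon, paired by donor, and image conjugates in fresh co-cultures at 4–5 hours. Transmission needs its own assay and cannot validate this reference, since it may stay level while sensing rises. For a blocked reference, she should use the envelope's receptor-binding domain and confirm that interferon falls.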